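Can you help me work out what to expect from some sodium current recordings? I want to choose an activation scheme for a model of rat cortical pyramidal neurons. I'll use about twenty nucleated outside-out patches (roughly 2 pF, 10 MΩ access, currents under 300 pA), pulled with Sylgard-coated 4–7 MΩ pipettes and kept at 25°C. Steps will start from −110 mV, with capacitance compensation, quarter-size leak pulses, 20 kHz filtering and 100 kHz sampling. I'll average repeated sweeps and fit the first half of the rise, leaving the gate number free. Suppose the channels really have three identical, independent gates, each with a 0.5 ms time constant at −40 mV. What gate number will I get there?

Your fit compares the recorded current with an ideal response to an instantaneous step, so what matters is how far the recording departs from that. Three independent gates starting essentially closed at −110 mV give (1 − exp(−t/τ))³, which reaches half its plateau at about 0.8 ms. Inactivation will bring the half-peak point somewhat earlier, but over this window it mainly alters the fitted amplitude and time constant.

The first departure is that the membrane voltage lags the command. Your 10 MΩ and 2 pF give a charging time constant of 20 µs, and the filter adds roughly another 15–20 µs of delay. Neither leak subtraction nor cancelling the capacitive transient removes these lags, and both raise the apparent gate number. However, together they are under a tenth of your gating time constant. I would roughly estimate an upward bias of a few tenths, perhaps around half a gate if both are left uncorrected. A convincing extra gate would need something like twice that lag.

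The second is that the quarter-size pulses carry almost no sodium current, so they cannot cancel the voltage error it produces. That error is at most 3 mV at 300 pA, and under 1.5 mV in your fitted window, which is too little to reshape the onset much. The leak pulses themselves reach only about −92 mV if delivered from −110 mV, so they will not subtract genuine sodium current.

You should get a gate number close to three, probably about 3.3–3.5 with time measured from the command, and nearer 3.0 once you shift time zero for the filter and charging delays. Fix that shift from measurement, because a free delay trades off against the exponent. Your setup is fast enough to recover three gates at −40 mV, and a result near two would not be explained by these lags.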